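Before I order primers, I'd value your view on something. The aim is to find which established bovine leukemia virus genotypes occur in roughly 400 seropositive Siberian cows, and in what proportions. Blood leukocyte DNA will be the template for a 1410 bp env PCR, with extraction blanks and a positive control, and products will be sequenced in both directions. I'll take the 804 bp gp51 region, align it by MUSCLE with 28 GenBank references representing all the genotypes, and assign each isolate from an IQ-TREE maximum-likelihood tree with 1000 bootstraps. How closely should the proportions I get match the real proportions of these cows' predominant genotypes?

Your material suits the method well. BLV genotyping relies on integrated provirus in blood leukocytes and on a conserved env gene, and naturally infected cattle provide both.

Trimming to 804 bp does discard some informative sites. To change your proportions, though, it would have to move isolates between genotypes, and the established genotypes were largely defined from gp51 sequences of this length or shorter. You may lose some bootstrap support and resolution within genotypes, but few assignments should change.

Some seropositive cows will also have too little provirus to amplify 1410 bp. That distorts proportions only if failure is both common and linked to genotype. Proviral load depends heavily on the host, and primers in conserved sequence leave little scope for selective failure, so I expect mainly a smaller denominator. Check the primer sites against your references before ordering.

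Your proportions should match the real ones closely, probably within a few percentage points as a rough estimate. Direct sequencing reads each cow's predominant provirus, which is what you want. Go ahead, and report how many cows were successfully typed alongside the proportions.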